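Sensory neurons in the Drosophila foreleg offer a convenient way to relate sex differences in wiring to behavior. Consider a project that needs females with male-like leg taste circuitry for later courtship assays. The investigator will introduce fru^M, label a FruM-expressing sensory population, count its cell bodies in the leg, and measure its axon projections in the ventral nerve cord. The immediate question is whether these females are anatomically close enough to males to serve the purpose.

A female carrying fru^M cannot be assumed to be fully transformed, because her other fru allele can affect the outcome. Among the male-specific Tk-GAL4 neurons of the adult brain, fru^M/+ gives an incomplete labeled set. The same allele over the fru^4-40 deficiency gives male cell numbers and male volumes of the main projections. Both genotypes have one FruM-producing copy, and the difference is unexplained. Whether leg neurons share this behavior is open, so the project should begin by comparing the two.

First, build fru^4-40 into the reporter stock, recombining it with third-chromosome transgenes where necessary. Use this stock and the original to produce fru^M/fru^4-40 and fru^M/+ females, and keep them separate.

Second, raise the controls. Females lacking fru^M supply the baseline. Males that are +/+, +/fru^4-40 and fru^M/fru^4-40 supply the target and reveal effects of the alleles themselves.

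Third, use the same labeling tools in every group and check where they are inserted. A knock-in at fru is part of the fru genotype. In particular, fru^FLP behaves as a hypomorph, although the evidence extends only to male counts of the brain neurons above. It should stand in for neither a wild-type allele nor a null.

Fourth, identify cells by position and projections and count them per leg. Register traced axons to a standard nerve cord and compare projection volumes, since matching numbers do not establish matching shape. Behavior will need its own test, because male-like anatomy does not guarantee male behavior.

Finally, choose the stock from the results. If both female genotypes fall short, regard neither as fully transformed, and examine labeling and dependence on doublesex, which stays in its female form in both. If both match males, fru^M/+ is adequate for the features measured. If only fru^M/+ falls short, take fru^M/fru^4-40 females into the courtship assays.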